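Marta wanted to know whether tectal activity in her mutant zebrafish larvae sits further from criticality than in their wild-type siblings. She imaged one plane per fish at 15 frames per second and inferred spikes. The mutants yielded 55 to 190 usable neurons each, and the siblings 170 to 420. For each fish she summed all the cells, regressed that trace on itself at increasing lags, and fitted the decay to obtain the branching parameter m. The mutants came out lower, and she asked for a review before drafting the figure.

Neuron count alone could produce this difference. Multistep regression tolerates randomly missed spikes, but summing a fixed subset of neurons into slow frames can make it underestimate m, severely below roughly 100 cells. Marta should refit many random subsets of several sizes per fish and plot m against count. With genotypes hidden, she should choose one count where the curves level off, provisionally 125 or more, and average repeated draws there. Fish below it should be excluded and reported by genotype. These thresholds come from one model, so her own curves must decide.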